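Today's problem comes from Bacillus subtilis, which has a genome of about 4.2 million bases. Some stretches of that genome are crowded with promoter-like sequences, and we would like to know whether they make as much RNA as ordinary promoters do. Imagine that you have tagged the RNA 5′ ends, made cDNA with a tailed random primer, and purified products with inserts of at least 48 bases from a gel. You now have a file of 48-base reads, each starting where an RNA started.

Before you align anything, look for the 3′ adapter in those reads and plot where it begins. You may object that the gel removed everything short. Gels are imperfect, and about half the reads can contain adapter when the band says none should. An end-to-end aligner throws most of those away, along with your evidence for loci that make short products. Search for your actual primer tail, which standard quality checks may miss. If you don't know it, look for a recurring sequence just after the genomic match ends.

Now trim it off, leave the 5′ ends alone, and note each insert's length. Align all the reads end-to-end, whether or not they needed trimming. Take the failures and seek exact matches to their 5′ prefixes, one base shorter each round, retiring each read when it matches. You can skip this rescue if adapter is rare and almost everything maps whole.

How short can you go? A sequence of k bases has about 2G/4^k chance matches in G bases. Here that means roughly thirty at nine bases and 0.03 at fourteen. So begin with a floor of fourteen to sixteen, tune it with shuffled reads, and label anything shorter tentative.

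Count first bases on each strand, splitting a read equally among its best locations. Keep three tallies: full-length reads, short inserts followed by adapter, and other prefixes, which may reflect errors or mispriming. Check that your extra alignments roughly equal the adapter-bearing reads long enough to map, and that they gather at known starts.

Finally, for every length, divide the fraction of mapped reads in your regions by the fraction of the genome they occupy. One means uniform coverage. Include non-promoter controls, and repeat with unique reads, demanding adapter for short ones. A region can be rich in short inserts yet give almost no long ones, and pooling would hide that. Are those abortive transcripts? Possibly, but random priming also shortens inserts, so you would need to size the RNA directly.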